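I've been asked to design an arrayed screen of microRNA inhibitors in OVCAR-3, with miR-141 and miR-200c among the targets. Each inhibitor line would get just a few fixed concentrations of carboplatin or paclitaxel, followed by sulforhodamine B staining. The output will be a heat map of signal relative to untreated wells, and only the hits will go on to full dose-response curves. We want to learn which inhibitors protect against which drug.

Anything I score as negative will never be tested again, so the day I fix the plates matters most. At 72 hours, OVCAR-3 cells with miR-141 or miR-200c inhibited resist paclitaxel but look normally sensitive to carboplatin. At 120 hours their carboplatin resistance is more than tenfold. Sampling a few doses from overlapping curves won't separate them, so a three-day heat map would mislabel at least these two targets. Hits in the paclitaxel columns can't vouch for the carboplatin columns.

I therefore need every carboplatin plate twice, once for 72 hours and once for 120. Each will carry empty-vector cells, and every line will have its own untreated wells. I'll start at 2,500 cells per well in 96-well plates and confirm that untreated growth continues to the last day.

With so few concentrations, I have to place them carefully. Doses chosen for three days may be too strong over five, so I'll include lower ones. I'll also fix a copy of the array at dosing, and repeat the screen independently.

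For the heat map, I'll divide each treated signal, T, by that line's untreated signal at the same time, U, and keep the two durations in separate columns. The lines may grow at different speeds, so I'll draw a second map of GR = 2^[log(T/T0)/log(U/T0)] − 1, taking T0 from the copy fixed at dosing.

Lines that match the vector at both times will be listed as showing no detectable difference at these doses through 120 hours. Those whose advantage disappears in the GR map will be flagged for suspected growth differences. Those that keep it will advance to full curves at both durations, where I'll report IC50(inhibitor)/IC50(vector) with exposure times and confidence intervals.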